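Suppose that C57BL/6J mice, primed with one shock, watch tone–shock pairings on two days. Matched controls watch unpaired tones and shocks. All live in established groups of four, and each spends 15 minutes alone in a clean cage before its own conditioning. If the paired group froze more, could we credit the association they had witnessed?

Most readers would suspect that witnessing distress simply makes mice fearful, but the unpaired controls witness shocks too.

A subtler concern is the solitary wait, since experience before an assay can persist into it. Frozen cereal leaves, for instance, predict winter survival better when picked after weeks of frost, possibly because frost changes their membranes. Likewise, C57BL/6J observers isolated from 24 hours before watching go on to acquire fear more weakly.

That loss, however, follows being housed alone. These mice spend their nights with familiar cagemates, and a 15-minute hold is part of the standard procedure in which observation works. Run the experiment as planned, score freezing during the tones before any shock arrives, and read a reliable excess as evidence that witnessing the pairing mattered.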